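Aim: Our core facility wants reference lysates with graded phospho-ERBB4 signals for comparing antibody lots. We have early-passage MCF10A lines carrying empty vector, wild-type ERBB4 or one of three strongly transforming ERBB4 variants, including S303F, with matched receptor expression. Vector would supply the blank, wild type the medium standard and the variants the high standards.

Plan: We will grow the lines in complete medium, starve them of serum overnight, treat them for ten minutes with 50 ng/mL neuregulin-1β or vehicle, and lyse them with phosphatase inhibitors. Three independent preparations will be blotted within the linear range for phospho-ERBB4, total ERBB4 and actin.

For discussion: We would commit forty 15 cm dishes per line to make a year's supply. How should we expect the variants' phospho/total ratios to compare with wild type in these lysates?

Ten minutes with 50 ng/mL neuregulin-1β is likely to drive wild-type ERBB4 close to its maximum phosphorylation. An extracellular variant such as S303F probably transforms cells by forming active dimers more readily, which helps most when ligand is scarce. With abundant ligand, wild type forms those dimers too. Transformation also reflects signalling over days, so it tells us little about the height of this brief peak.

The activated receptor may not all stay in the band we measure. It can be internalised and degraded, and cleavable isoforms can be cut to a fragment of about 80 kDa. A variant that signals throughout the overnight starvation could therefore lose some of its most active molecules, or induce feedback that blunts the response. That might even put its full-length ratio below wild type.

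Matched expression makes receptor abundance an unlikely source of a useful gradient. Our inhibitors should limit dephosphorylation after lysis, and blotting in the linear range rules out saturated detection, but neither removes a ceiling reached inside the cells. The variants may stand out better in the vehicle samples, although those signals could be too weak for high standards.

We should therefore expect the stimulated variants to have ratios roughly similar to wild type, without a dependable step from medium to high. We can be fairly confident of that overall, though less so for any one variant.

We should hold off on forty dishes per line and create the gradient by mixing. Stimulated wild type would be our high standard, blends with vehicle-treated wild type would give intermediate levels at nearly constant total receptor, and vector would remain the blank. Before growing the year's supply, we should blot one small batch of those blends to confirm that the steps are well separated.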